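When does seeing no difference mean that there is none? Dormant darkling beetles that can fly may fall just as flightless ones would when thrown upward. Stand them on a wet tile ringed with water and they fly off, probably because they now have something to escape.

Or consider a DNA repair protein whose mutant form fails in cells. In a test tube it can match the normal protein, until a modest rise in salt separates them. The gentler buffer may prop up weak contacts between proteins. Both comparisons become informative only when the ability in question is called upon.

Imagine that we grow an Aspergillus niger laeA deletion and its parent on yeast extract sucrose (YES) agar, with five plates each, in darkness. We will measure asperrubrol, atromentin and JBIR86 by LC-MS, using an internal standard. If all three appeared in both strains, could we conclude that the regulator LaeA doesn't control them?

That would be a sweeping negative drawn from one comfortable environment, where a real requirement can go unfelt. YES is our throw in the air, or our gentle buffer, and the persistent peaks are our apparently normal repair. We would underestimate LaeA's reach, however many plates we ran. All we could say is that it is dispensable for making these compounds on YES.

In fact, all three require LaeA on Czapek yeast autolysate (CYA) agar. The richer YES may turn their pathways on by another route, though nobody knows. So repeat the comparison on CYA, for seven days at 25 °C in darkness, and report each medium separately. If you can afford just one, choose CYA, even though YES yields slightly more compounds.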